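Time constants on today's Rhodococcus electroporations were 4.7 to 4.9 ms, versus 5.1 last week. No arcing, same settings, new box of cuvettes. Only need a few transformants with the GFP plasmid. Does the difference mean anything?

No, 4.7 to 4.9 ms without arcing is a perfectly good pulse. A shift that small usually reflects a little more salt in the cells or DNA, a slightly different volume, or the new cuvettes, and won't matter when you only need a few transformants.

Recover and plate as usual. For insurance, spin down the remaining recovery culture and plate that too.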